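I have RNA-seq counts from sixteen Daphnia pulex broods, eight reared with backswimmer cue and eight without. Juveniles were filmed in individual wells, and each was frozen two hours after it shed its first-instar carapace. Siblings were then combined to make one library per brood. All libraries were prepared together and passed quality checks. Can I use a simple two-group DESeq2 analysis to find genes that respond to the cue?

Yes, fit `~ treatment` to all sixteen libraries, with the brood as your replicate. Supply raw counts, filter out barely expressed genes, inspect the usual sample plots, and report shrunken fold changes with false discovery rates.

That analysis can mislead when juveniles are collected at a fixed age, particularly late in an instar. Such broods may have reached different molt sub-stages, which can influence expression more strongly than predator cue and be unequally represented in the treatments. You would then stage each brood with the premolt transcripts kkv and nvd1, compare within a sub-stage, and include a marker-based phase score in the model.

Your animals, however, were each frozen two hours after their own observed molt. Even if the cue made some reach that molt later, both groups were sampled at the same early postmolt point. The sampling has already aligned them, so discarding broods to match phase would only cost power, and a phase covariate is unnecessary. Describe your findings as the cue response early in the second instar.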